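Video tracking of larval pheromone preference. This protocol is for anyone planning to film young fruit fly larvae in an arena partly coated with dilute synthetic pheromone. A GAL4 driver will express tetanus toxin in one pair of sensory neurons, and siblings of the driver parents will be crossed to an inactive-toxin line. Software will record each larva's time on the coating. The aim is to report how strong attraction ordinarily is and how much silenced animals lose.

Film a third group that expresses neither toxin.

1. Cross the active-toxin line to the driver's empty landing-site stock. Inactive-toxin larvae can be less attracted than non-expressing ones, so alone they risk understating both normal attraction and the deficit.
2. Track all three groups together, matching background and dose, so that their scores are comparable.
3. Retain the inactive-toxin group, because it reveals any loss that occurs without synaptobrevin cleavage.
4. Report the non-expressing mean as normal, and subtract the active-toxin mean from it for the total deficit, giving a confidence interval.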